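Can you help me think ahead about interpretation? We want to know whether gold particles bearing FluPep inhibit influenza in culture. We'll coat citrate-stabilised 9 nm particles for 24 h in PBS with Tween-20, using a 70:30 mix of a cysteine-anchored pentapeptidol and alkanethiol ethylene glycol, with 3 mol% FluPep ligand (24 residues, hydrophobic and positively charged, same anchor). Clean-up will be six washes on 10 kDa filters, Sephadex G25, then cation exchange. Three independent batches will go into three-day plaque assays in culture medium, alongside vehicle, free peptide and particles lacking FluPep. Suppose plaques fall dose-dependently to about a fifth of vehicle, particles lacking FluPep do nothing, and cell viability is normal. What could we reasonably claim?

Let's begin with what a plaque needs: infectious virus, susceptible cells and several rounds of spread. If our conjugate were inactive, we would expect vehicle-level counts unless something else interfered. Normal viability argues against cell damage, and the inactive peptide-free particles argue against gold, the basic coat or shared processing residues.

What if the long peptide weakens the shell, so that thiols displace ligands and the particles clump? At 3 mol%, we have roughly thirty FluPep ligands among a thousand, all sulfur-anchored, with 97% of the coat unchanged. The particles must also survive PBS and salt elution from the exchanger, which would expose poor salt stability. Medium contains little free thiol compared with the millimolar levels usually used to strip such coats. We would need extensive failure to account for an 80% reduction, and clumping would more probably lower the available dose. A spectrum after incubation in medium would check this easily, but I would not expect trouble.

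Could leftover free peptide do the work? Cation exchange alone would not exclude it, because the peptide is itself cationic. But at roughly 3 kDa it can pass the filters, and six washes of about tenfold each would ideally remove all but a millionth, before G25. Hydrophobic association will make removal less efficient, so we should compare against our free-peptide curve to see how much would have to remain. Unless that amount is tiny, carry-over is an unlikely explanation.

We could reasonably claim that FluPep-bearing gold particles inhibit plaque formation by this strain in these cells, dose-dependently and by about 80%, without detectable toxicity and in a way that requires the FluPep ligand. Claiming sequence specificity would need a scrambled, charge-matched ligand, and claiming greater potency than free peptide would need a comparison per peptide. The assay does not identify which step of infection is blocked.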